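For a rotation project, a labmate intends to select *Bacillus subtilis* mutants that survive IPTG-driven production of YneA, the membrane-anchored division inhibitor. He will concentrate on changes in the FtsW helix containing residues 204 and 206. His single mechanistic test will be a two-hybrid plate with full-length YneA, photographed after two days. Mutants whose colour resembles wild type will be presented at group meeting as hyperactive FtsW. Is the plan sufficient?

He would risk calling recruitment mutants hyperactive. V204F and P206L, in that very helix, weaken association with YneA's transmembrane segment and remove visible septal recruitment of overexpressed YneA, while the already weak full-length colour looks no different.

He should image tagged YneA with a division marker in equally induced parent and mutant cells, checking the fusion by blot. He should also repeat the two-hybrid using only YneA's transmembrane segment, which exposes the defect, beside full-length and negative controls. Mutants with intact rings, diffuse YneA and reduced segment binding should be presented as defective in recruitment.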